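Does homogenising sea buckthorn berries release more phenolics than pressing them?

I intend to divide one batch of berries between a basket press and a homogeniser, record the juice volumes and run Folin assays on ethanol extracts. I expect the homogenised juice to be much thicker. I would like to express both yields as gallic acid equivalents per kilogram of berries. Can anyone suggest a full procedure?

Most people would spin or filter each extract until clear and then add the reagents. In sea buckthorn juice, that reads roughly a fifth to a third lower than removing the solids once the colour has formed. Swapping the filter for a 10,000 rpm spin only lowers it a little more. Because the shortfall differs from sample to sample, you cannot count on it cancelling between your two juices.

Use this order for both.

1. Record the berry mass, strain the juice through 400 mesh cloth and record its volume.
2. Mix well, add 1 mL to 4 mL of absolute ethanol and sonicate for 30 min.
3. Take your aliquot from the mixed, uncleared extract and carry out the entire Folin reaction, including the incubation. This is the step that matters most.
4. Filter the reacted mixture through 0.22 μm Nylon 66 and read at 760 nm. Leave spare time, as unspun samples are said to filter slowly.
5. Filter your standards and reagent blanks likewise, and correct for a sample blank made without colour reagent.
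6. Multiply the extract concentration by five, by any further dilution and by the juice volume, then divide by the berry mass.

Expect higher values this way, although whether they are closer to the truth remains an open question.

If you would like to clarify first for speed, split extracts from both processes and assay each order in triplicate. For the clarified portions, spin at 4000 rpm for 10 min and filter through the same nylon before reacting. If the blank-corrected results agree, take the quicker route. If the clarified portions read lower, stay with reacting first. Should that be unmanageably slow, clarify everything identically and describe the yields as those of clarified extracts.

For a comparison as small as yours, I would accept the extra time and filter both sets after the reaction.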